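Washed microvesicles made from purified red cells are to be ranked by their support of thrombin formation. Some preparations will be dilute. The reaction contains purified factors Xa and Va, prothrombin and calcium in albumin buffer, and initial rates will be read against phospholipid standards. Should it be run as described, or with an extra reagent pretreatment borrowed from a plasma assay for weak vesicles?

Model answer: Low-activity samples raise the possibility that something in the assay medium will hold their response down. In plasma thrombography, tissue factor pathway inhibitor does so, leaving weak vesicles with incomplete, variable curves. That assay needs blocking antibodies, and plasma drawn with minimal contact activation.

For this to happen, the inhibitor must be present. Here the medium consists of purified proteins, and red cells do not make it. A blocking pretreatment would have no target, and there are no contact factors to activate.

The reaction should be run as described. Warm the vesicles with factors Xa and Va and calcium, start with prothrombin, and measure the initial rate. Subtract the buffer blank and rank the preparations against the standards as usual.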